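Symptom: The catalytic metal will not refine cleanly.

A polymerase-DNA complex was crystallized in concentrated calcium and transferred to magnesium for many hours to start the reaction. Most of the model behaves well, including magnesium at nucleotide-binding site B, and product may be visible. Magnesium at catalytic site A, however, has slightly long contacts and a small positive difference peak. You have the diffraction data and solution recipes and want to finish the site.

The first cause to test is calcium left from crystal growth. It can still fill roughly three-quarters of site A after a day in concentrated, calcium-free magnesium. A fully exchanged site B does not exclude this, since that metal may come and go with the nucleotide. Nor does product, which records chemistry throughout the soak, while the metal density shows what was bound when the crystal froze.

1. Go through the recipes and note every cation, including those in the protein stock and cryoprotectant.

2. Replace the single ion at A with two alternatives, calcium at 0.7 and magnesium at 0.3. This is the most important change.

3. Refine with their combined occupancy limited to one and their B-factors close to those of the ligating atoms. Give site B and the reactant/product fractions their own parameters. Restart from other ratios to see whether the answer holds.

4. Count electrons. Calcium ions have 18 and magnesium or sodium ions have 10, so a light ion leaves about six unexplained at such a site. These appear as positive density or a depressed B-factor. If the site is full, refine calcium alone and convert its occupancy p to a calcium fraction with (18p − 10)/8. A p near 0.56 requires no calcium.

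5. Measure metal-oxygen distances with weak restraints. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and values in between for mixtures. Do not choose sodium on length alone.

6. Compute an anomalous difference map if you can, preferably from longer-wavelength data. A peak favors calcium. Its absence counts only when sulfur or phosphorus is detectable.

Quote approximate occupancies. The suggested ratio has narrow support, and a different enzyme, a warmer soak or less calcium may allow full exchange, so accept a light ion when there is no excess scattering. If you require pure magnesium, grow without calcium or confirm exchange directly.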